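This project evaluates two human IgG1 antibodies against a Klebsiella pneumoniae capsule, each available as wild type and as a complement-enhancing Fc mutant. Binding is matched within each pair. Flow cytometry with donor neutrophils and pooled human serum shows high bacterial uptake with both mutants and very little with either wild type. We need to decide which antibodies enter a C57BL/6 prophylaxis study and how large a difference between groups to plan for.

Selection will rest on new titrations in 2.5% C57BL/6 serum, keeping human neutrophils. The existing data could overstate the mutants' benefit, because wild-type IgG1 that does little with human complement can be opsonic with mouse complement and protective in animals. Support for this is narrow and pneumococcal, so we will check it directly for Klebsiella.

Twofold dilutions from 8 µg/mL will run in mouse serum and, in parallel, in 2.5% human serum depleted of IgG and IgM. Both will have their own heat-inactivated condition (56°C, 30 minutes) for every candidate, plus antibody-free and irrelevant IgG1 wells. We will raise the mouse serum concentration only if a positive control barely exceeds background.

For each serum, advantage equals wild-type concentration divided by mutant concentration at equal uptake, reported as a lower bound if the wild type never gets there. Fluorescence will remain unnormalized so that changes in wild-type activity stay visible.

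If the advantage shrinks in mouse serum, we will plan for a smaller effect. Animal groups will include wild type at the mutant's dose and at triple that dose.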